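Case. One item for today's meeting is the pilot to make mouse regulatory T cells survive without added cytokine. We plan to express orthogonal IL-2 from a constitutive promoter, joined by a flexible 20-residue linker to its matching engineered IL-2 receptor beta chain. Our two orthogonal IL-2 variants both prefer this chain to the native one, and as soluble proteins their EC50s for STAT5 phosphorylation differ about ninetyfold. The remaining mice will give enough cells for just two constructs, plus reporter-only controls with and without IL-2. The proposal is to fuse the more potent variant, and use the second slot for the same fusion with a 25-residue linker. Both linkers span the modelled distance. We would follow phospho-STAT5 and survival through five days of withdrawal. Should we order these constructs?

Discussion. Your day-five survival count depends on the fusion reaching the surface, the cytokine engaging its receptor, the common gamma chain being recruited, and STAT5 signalling continuing at a level the cells tolerate. A soluble EC50 largely reflects how well a receptor captures cytokine from dilute solution, which is the step the tether bypasses.

One molecule confined within about five nanometres has a nominal concentration of a few millimolar. Even with a large penalty for orientation, both variants could occupy their attached receptor most of the time, so the ninetyfold difference may nearly vanish. The weaker one could still fail if its defect lies in folding or gamma chain recruitment, but the EC50s do not tell us that.

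Could the potent variant actually be worse? Continuous strong engagement might promote receptor loss or negative feedback, although your phospho-STAT5 time course should reveal a fading signal. Less visibly, a preference for the engineered chain does not mean an inability to bind the native one. Regulatory T cells carry abundant CD25, which helps capture IL-2, so cytokine displayed at high density or clipped from the surface might stimulate native receptors, including those on neighbours. Survival would then look good without being confined to the engineered cells. That is a risk for either variant, but plausibly a greater one for the more potent.

Linker length could matter if twenty residues strained the complex. However, both lengths span the modelled distance, and five more residues should change the local concentration only modestly. Those two constructs would probably succeed or fail together, spending your last mice on nearly the same test.

I would therefore change the order to one fusion of each variant, both with the 20-residue linker. In the planned measurements, gate reporter-positive and reporter-negative cells separately, comparing the negatives with their counterparts in the reporter-only culture without IL-2 to detect support of neighbours. I cannot promise that the weaker variant will win, but I am fairly confident it is the better use of the second slot.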